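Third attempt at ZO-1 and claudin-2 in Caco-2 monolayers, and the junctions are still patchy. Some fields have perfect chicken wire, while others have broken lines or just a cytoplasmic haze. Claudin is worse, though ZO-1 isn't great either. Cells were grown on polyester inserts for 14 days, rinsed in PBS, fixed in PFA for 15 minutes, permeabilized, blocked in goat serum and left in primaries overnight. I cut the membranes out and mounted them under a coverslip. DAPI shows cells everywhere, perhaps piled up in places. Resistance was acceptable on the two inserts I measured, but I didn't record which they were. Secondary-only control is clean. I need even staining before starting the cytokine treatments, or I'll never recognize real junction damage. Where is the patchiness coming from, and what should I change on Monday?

My best bet is an uneven monolayer, with piled-up areas staining poorly and putting junctions outside your focal plane. PFA fixation probably adds to it, since claudins often stain better after methanol.

Before Monday, take confocal z-stacks through good and bad fields on your existing slides, at about 0.5 µm steps, and look at the side views.

- If the chicken wire returns in a projection, the problem is focus or a wavy membrane. Mount cells facing the coverslip, with a thin spacer, and always collect stacks.
- If bad fields have stacked nuclei, it's the culture. Seed a well-dispersed suspension at about 100,000 cells per cm², let it settle level for 15 minutes, feed both chambers every two days and grow for 21 days.
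- If flat, single-layered areas are hazy, suspect fixation or permeabilization.
- If breaks follow scratches or cut edges, it's handling. Stain in the intact insert, never let it dry and cut it out last.

On Monday, seed fresh inserts and compare fixations on any mature spares. Rinse gently in warm PBS containing calcium and magnesium, since calcium-free rinses can loosen junctions. Fix one set in methanol at −20°C for 10 minutes, with no further permeabilization. Fix another in 2% PFA for 15 minutes, followed by 0.2% Triton for 10 minutes. Block for an hour and apply primaries to both sides overnight at 4°C. I'd expect methanol to win. If neither works, try cold ethanol for 30 minutes, then another claudin-2 antibody or lower-passage cells.

Record blank-subtracted resistance for every numbered insert, so you can match it to the staining. Two acceptable readings don't exclude multilayering.

Claudin-2 is naturally patchy in Caco-2 and tends to fall as they mature, so it may never look uniform. Use continuous ZO-1 as your criterion for starting the cytokines, and add occludin as a second damage marker. Image preset positions, with untreated inserts in every run.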